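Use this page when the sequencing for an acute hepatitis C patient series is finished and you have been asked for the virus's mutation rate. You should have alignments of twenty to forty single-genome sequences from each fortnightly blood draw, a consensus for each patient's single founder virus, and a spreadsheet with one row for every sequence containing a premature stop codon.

1. Check for APOBEC3 editing and handle affected sites separately, because matching stops there can arise independently.

2. Combine each patient's draws, because defective genomes can survive between them.

3. Count rows sharing patient, position and substitution once, giving N. At our depth they usually descend from one mutation, so counting rows inflates the rate.

4. Total the possible stop-creating substitutions over all sequences, giving T. Include identical sequences, since each could have mutated.

5. Report 3N/T per nucleotide per cycle with a Poisson interval. The three accounts for each base's three alternatives.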